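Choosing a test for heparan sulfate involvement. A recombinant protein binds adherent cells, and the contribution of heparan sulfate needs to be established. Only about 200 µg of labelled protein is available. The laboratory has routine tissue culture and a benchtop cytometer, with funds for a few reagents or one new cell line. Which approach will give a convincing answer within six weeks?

Treat the cells with heparinases and measure binding by flow cytometry, with soluble heparin competition as supporting evidence. This tests heparan sulfate on the cells of interest and should take two to three weeks once reagents arrive.

1. Detach cells with EDTA, since trypsin removes proteoglycans. Titrate the protein from about 0.1 to 10 µg/mL, using 100,000 cells in 50 µL, and choose a clearly detectable, subsaturating concentration. Even at 10 µg/mL, 100 samples consume only 50 µg.
2. Digest cells with heparinases I and III, starting at about 10 mIU/mL each for one hour at 37°C in serum-free buffer containing calcium and 0.1% BSA. Check the supplier's units, as one international unit equals about 600 Sigma units. Include mock digestion and chondroitinase ABC controls.
3. Wash cold, bind the protein for 45 minutes on ice, wash twice and acquire with a viability dye. Staying cold limits internalisation and replacement of heparan sulfate.
4. Verify digestion in parallel with the 10E4 antibody, whose staining should fall sharply. Without this check, unchanged binding is uninterpretable.
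5. Separately, premix the protein with 1, 10 and 100 µg/mL heparin, using chondroitin sulfate for comparison. Competition alone is insufficient because heparin also binds proteins that use other receptors.
6. Run three independent experiments and compare background-subtracted median fluorescence.

Substantial loss of binding after heparinase, but not chondroitinase, establishes a heparan sulfate contribution. Residual binding despite effective digestion suggests another receptor or nonspecific attachment.

If digestion remains incomplete, grow cells in 30 mM sodium chlorate for 48 hours to reduce sulfation, ideally in low-sulfate medium. It is cheap, although it affects other sulfated molecules too.

Spend the money on heparan sulfate-deficient CHO pgsD-677 cells instead if parental CHO-K1 is already available and binds the protein well. That gives genetic evidence, but says less about the original cells. You would still need some 10E4 to stain both lines alongside the assay, since mutant stocks can contain heparan sulfate-positive cells that mask a real difference.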